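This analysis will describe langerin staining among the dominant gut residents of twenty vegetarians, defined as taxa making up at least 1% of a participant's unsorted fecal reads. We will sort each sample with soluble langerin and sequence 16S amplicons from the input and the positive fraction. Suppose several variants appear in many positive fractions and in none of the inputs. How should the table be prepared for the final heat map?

We will apply the usual filter and remove variants undetected in the input.

Such variants deserve follow-up when the purpose is to discover binders. In human feces sorted with langerin, some recur across donors and match cultured strains that bind specifically, despite resembling contaminants. A discovery project would keep them unscored and test each matching species in pure culture, requiring blocking by mannan and separately by EGTA.

Our question, however, covers only residents at or above 1% of the unsorted reads. A variant undetected in that material falls outside the definition, whether it represents a rare cell concentrated by sorting or DNA picked up along the way. Even a matching strain that bound strongly would earn it no place in this figure.

For each participant, we will therefore retain the taxa meeting the threshold and divide their relative abundance in the positive fraction by their relative abundance in the input. The methods will state the cutoff, and the heat map will display those ratios, with no culture work scheduled for the removed variants.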